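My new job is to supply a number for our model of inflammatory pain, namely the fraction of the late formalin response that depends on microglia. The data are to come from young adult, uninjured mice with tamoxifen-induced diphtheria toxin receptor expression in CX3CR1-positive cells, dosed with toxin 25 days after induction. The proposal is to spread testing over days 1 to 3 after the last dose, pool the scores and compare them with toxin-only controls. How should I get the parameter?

Scores from those three days may reflect different missing cells. Toxin can deplete dorsal root ganglion macrophages even weeks after tamoxifen, and their numbers can rebound by day 3 while spinal microglia are still mostly gone. Pooling could build macrophage loss into my microglial term. I can't just apply a discount, because those macrophages can both promote and resolve pain. An untouched early phase wouldn't reassure me, as macrophage depletion can leave it intact too.

I'll request day 3 testing, subject to a pilot on days 2 and 3. I need Iba1 counts from dorsal horn and lumbar ganglia and F4/80 counts from paw skin, against controls, with later samples if recovery is slow. The scored animals need the same stains.

For a day with normal peripheral counts and depleted microglia, I'll calculate 1 − (mean ablated late response ÷ mean control late response). It will be provisional, since counts don't prove function and the timing's behavioural effect is unknown. If no day qualifies, I'll define the parameter as dependence on microglia and macrophages together.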